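# Swapping probes between SNARE liposomes can change both lipid and content mixing signals

In bulk fusion assays with synaptobrevin (V) and syntaxin-1–SNAP-25 (T) liposomes, you might expect probe placement to matter little, especially for leakage-protected content mixing. But with soluble synaptotagmin-1 C2AB and Ca2+, both signals drop when you swap the probes, and the lipid signal drops sharply. The usual orientation puts Marina Blue-PE, NBD-PE and Cy5-streptavidin in V liposomes and phycoerythrin-biotin in T liposomes. The swap reverses this.

Asymmetry also occurs with the synaptobrevin peptide Syb49-93. The usual orientation gives strong lipid mixing with very little content mixing, and swapping lowers both. By contrast, with Munc18-1, the Munc13-1 C1C2BMUNC2C fragment, NSF, αSNAP and Ca2+ together, both signals are strong and nearly equal across orientations, possibly because almost every liposome fuses.

These patterns hold with these probes at 1:600 protein:lipid. Whether they extend to other probes, other protein densities, membrane-anchored synaptotagmin-1 or single-vesicle assays isn't established, so check those too.

One guess at the cause is that basic residues on the T SNAREs pull the anionic dyes from V membranes without fusion, while some V liposomes fuse repeatedly and skew content probe ratios.

Whatever the cause, run both orientations and monitor lipid and content mixing together. Prepare four batches, matching size, protein content and probe loading between orientations, and mix V and T at 0.25 mM lipid each with 5 µM external unlabeled streptavidin. This exposes asymmetry, but it neither removes it nor tells you which orientation is correct.

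Don't rely on equal probe loading as a fix. Lowering Cy5-streptavidin from 8 µM to match 4 µM phycoerythrin-biotin may narrow the C2AB content gap, but that rests on an unquantified comparison between preparations. Expect some content gap to remain and the lipid gap to stay large.

To interpret lipid amplitudes, calibrate FRET against dye density in both membrane types, from your working level, such as 1.5% of each dye, down to 0.5%. Expect comparable V and T curves, which rule out different FRET efficiencies as the cause. At 1.5%, one complete round of fusion gives only about 20% of the detergent signal. Lipid mixing alone never demonstrates fusion.

Before reading either amplitude as an extent of fusion, compare orientations under each key condition. If both signals agree across orientations within batch variability and content mixing confirms fusion, one calibrated orientation is reasonable for that condition. If a gap persists in a fresh preparation, report both and treat neither as the extent of fusion.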